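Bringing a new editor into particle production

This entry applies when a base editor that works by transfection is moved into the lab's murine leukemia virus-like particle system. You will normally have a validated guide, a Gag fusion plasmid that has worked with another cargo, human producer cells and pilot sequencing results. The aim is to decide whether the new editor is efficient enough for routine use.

1. Check the fusion's Gag DNA and, if it is native, order it human codon-optimized. This matters most, because native Gag can limit production of the entire fusion. Simply swapping cargoes can understate an editor severalfold.
2. Preserve every amino acid, the editor's coding sequence and the Gag-Pol helper, so that only one variable changes.
3. Prepare both versions together to limit batch effects. Per 75 cm² flask, use 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
4. Quantify editor and p30 by ELISA, since their ratio separates fuller particles from more particles. Roughly twice the cargo is plausible.
5. Run dose curves, then compare a matched dose site by site, because gains vary among targets.
6. Read cargo and editing together. If both rise, supply was limiting. If cargo stays flat, check fusion expression and titrate fusion against helper. If only cargo rises, examine guide loading, release, uracil repair and deaminase activity.
7. Record efficiency by formulation, and verify each new cargo, since benefits beyond AncBE4max are untested.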